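Reading hastily, I would take bleached leaves as proof that a plant mutant moves RNA normally between cells. The bleaching RNA, made in veins, can still spread in defective mutants, probably through sap and less affected channels. Making it in the epidermis forces it across the vulnerable connections.

I could misread a protein binding test similarly. A mutant that has lost one of two contacts still captures its partner, because the remaining contact holds. Removing that second site from the partner exposes the loss.

Both tests become informative once the spare route is unavailable.

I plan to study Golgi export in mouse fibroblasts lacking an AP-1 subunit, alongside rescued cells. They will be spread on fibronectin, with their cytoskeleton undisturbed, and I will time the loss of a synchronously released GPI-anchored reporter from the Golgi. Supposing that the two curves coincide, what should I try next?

My curves would show departure without showing its route. AP-1 would be my broken contact, and tubules might be the one that holds. In HeLa knockouts, apparently unsorted tubules use microtubules to empty the Golgi on schedule. I can only suspect this in fibroblasts, but it could make me abandon a real defect.

I'll repeat with and without nocodazole, trying 10 µM from four hours before release and confirming that stacks disperse and rescued cells still export. A knockout delay emerging in the drug would support a bypass. I'll also look for excess cargo-filled tubules in untreated knockouts before calling AP-1 dispensable.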